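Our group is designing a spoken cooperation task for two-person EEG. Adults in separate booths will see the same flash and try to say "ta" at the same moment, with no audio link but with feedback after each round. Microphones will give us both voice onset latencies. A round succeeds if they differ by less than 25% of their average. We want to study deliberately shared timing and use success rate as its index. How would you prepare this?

Start by finding out how people earn their successes. Your criterion equals (RT1 + RT2)/8, and in button versions adult couples commonly race, winning somewhat over half of trials that way. Holding back scores higher still and expands the window, without necessarily bringing responses closer. Success rate alone is therefore a poor index.

Labs don't all find the same pattern, and speech could differ, so inspect pilot latency distributions and raw onset gaps. Rescore trials from racers who were never partners to estimate how often speed succeeds without adjustment to that partner.

If racing is common and often succeeds, try changing the window to (A1 + A2)/8. With RT in seconds, use A = (exp(RT) − 1)/2.5 below 1.6 s and A = RT otherwise. Leave the gap untransformed. Tell speakers that answering quickly makes success harder, but give no formula or breakpoint. This approach has been used with men in dual fMRI, and benefits for behavior or coherence aren't established, so run a second pilot.

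If racing is rare or seldom succeeds, retain your criterion. Either way, report gaps, latencies and racing frequency.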